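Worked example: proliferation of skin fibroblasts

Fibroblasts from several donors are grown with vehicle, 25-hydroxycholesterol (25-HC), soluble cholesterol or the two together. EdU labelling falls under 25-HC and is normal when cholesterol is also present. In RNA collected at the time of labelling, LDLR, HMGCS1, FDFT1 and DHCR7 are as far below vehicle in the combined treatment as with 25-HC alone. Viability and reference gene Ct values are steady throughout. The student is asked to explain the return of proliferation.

Most readers would first propose that the supplement provides cholesterol which the cells can no longer obtain in sufficient amounts. Here that interpretation is sound.

It becomes unsafe when cholesterol also revives SREBP-2 target expression, as it can in activated T cells. Recovery might then reflect nothing more than loss of the oxysterol's effect. In these fibroblasts, however, all four targets remain repressed in the rescued cultures at the time proliferation is measured. The inhibition has persisted, and the ordinary analysis can proceed.

Calculate the fraction of EdU-positive nuclei for each treatment and average replicate wells within each donor. Compare the combination with 25-HC alone using paired differences, and give a confidence interval. Display the vehicle and cholesterol-only values alongside, with the expression data in an adjacent panel.

The appropriate answer is that added cholesterol restores proliferation despite continued repression of the pathway, and so probably bypasses the block. No further experiment is needed for that statement. How far cellular cholesterol fell, if it did, is a separate question requiring a direct assay.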